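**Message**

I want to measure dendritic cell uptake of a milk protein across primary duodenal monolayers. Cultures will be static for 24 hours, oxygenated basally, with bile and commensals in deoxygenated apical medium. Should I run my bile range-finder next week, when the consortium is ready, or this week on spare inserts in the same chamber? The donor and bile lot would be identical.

**Reply**

This week's inserts would be missing part of their eventual environment, and such omissions often make a treatment look more destructive. Biosafety staff meet this with unheated SDS detergent, which knocks down free hantavirus but can leave it infectious amid cell debris, possibly through shielding. Your sterile wells could similarly overstate bile damage and steer you below a physiological dose.

Wait for the consortium. In this system, either bile or commensals alone can ruin a monolayer that tolerates the two together. The effect is unexplained and thinly documented, so confirm it with your donor. Try 0, 2, 4 and 8 mM bile salts with and without bacteria, checking viability and dye leakage against hypoxic wells given neither. Go with the dose nearest 4 mM that passes in the full culture, even if its sterile partner dies.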